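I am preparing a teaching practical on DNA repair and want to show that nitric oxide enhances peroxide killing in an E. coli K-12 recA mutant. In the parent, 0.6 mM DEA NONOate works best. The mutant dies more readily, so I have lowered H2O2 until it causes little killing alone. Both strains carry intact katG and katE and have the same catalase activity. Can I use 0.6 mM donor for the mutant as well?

**Best answer:** Most people would keep the donor at 0.6 mM and adjust only the peroxide, and that is the right start here.

Carrying over that dose causes trouble when a strain lacks catalase. High doses of nitric oxide work mainly by inhibiting that enzyme. Without it, their protective effect can cancel the sensitization that comes from blocking respiration. Your mutant has normal catalase activity, so the main benefit of the high dose remains.

Go ahead with four tubes of exponential culture, giving them no addition, donor alone, H2O2 alone, or both agents. Use the same medium, pH, vessels and treatment time as for the parent, because pH and gas loss affect exposure. Plate several dilutions so that the combined treatment yields countable colonies.

Have the students express each count as a fraction S of the untreated count and calculate I = log10[S(both) / (S(donor) × S(H2O2))]. A reproducibly negative value demonstrates enhanced killing. You do not need a new donor titration for this demonstration.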